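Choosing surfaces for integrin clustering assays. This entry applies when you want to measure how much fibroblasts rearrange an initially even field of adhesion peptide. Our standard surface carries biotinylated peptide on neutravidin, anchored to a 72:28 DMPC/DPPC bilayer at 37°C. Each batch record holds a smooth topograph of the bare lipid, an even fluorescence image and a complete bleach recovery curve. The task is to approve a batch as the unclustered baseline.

1. Take atomic force micrographs at 37°C before and an hour after adding neutravidin. Binding can apparently induce gel nanodomains just above the melting range, so bare lipid cannot establish your baseline.
2. Compare diffusion with identically coated DMPC. Submicroscopic domains leave fluorescence even and recovery complete, but modestly slow the anchors.
3. If patches appear or diffusion lags, increase the DMPC content and retest, because existing structure could be credited to cells.
4. Check that warming reversibly removes any patches, since their gel identity rests on limited evidence.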